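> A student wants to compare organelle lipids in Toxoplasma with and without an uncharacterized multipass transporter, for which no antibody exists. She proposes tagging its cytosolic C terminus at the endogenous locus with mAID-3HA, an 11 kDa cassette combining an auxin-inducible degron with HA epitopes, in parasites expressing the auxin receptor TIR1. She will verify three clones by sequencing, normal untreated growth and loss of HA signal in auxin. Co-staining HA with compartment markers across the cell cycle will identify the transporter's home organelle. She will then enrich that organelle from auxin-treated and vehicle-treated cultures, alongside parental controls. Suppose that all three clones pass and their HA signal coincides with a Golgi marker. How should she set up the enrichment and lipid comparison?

Her final number will be the abundance of a lipid in a fraction chosen because HA staining pointed there. It describes the transporter's home only if the tagged protein lives where the native one does, so that link deserves a look before she builds a Golgi preparation.

A stray mutation is unlikely to explain three agreeing clones, and the endogenous locus makes overexpression unlikely. Auxin could alter lipids by itself, but her parental controls will reveal that.

The tag is harder to dismiss. As a matter of general cell biology, cytosolic tails of membrane proteins often carry sorting signals, and an added 11 kDa can mask them or slow export. A transporter bound for the plasma membrane, the plant-like vacuole or a secretory organelle passes through the Golgi and could stall there. All three clones would agree because they carry the same fusion. Sequencing would be correct, and auxin would still remove the signal because the degron faces the cytosol.

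Does normal growth exclude this? It would help if the parasite needed most of its transporter correctly placed, but nothing says the gene matters in culture. Even if auxin stopped growth, a small, correctly delivered pool could be doing the work while the visible majority sat in the Golgi. She could then obtain a clean negative result from the wrong organelle.

The Golgi may well be right, but I am confident these checks cannot establish it. Fortunately, mass spectrometry can follow the native protein without an antibody, provided its peptides are detectable.

She should therefore develop the enrichment on untagged parental parasites first. Have her break them gently, separate the membranes on a density gradient, and follow transporter peptides alongside compartment markers by targeted mass spectrometry, with a tagged clone run in parallel. If both forms track the Golgi, she can collect those fractions from independent auxin and vehicle cultures of the clones and parent, comparing lipids per total phospholipid. If they diverge, she should move the degron and enrich the compartment where the native protein lies.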